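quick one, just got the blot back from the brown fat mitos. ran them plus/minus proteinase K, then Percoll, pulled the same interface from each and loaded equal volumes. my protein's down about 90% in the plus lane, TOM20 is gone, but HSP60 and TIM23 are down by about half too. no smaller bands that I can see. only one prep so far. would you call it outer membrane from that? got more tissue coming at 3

Not yet, though outer membrane is plausible. Normalized to HSP60, your protein is down about 80%, but halved HSP60 and TIM23 suggest lower Percoll recovery. Proteinase K can make intact mitochondria band denser, probably by releasing attached light membranes, so pulling the same interface may miss some. That's uncertain for brown fat, so blot any saved lower fractions for HSP60 and your protein. Less likely, protease entered damaged mitochondria. Absent fragments don't settle it.

At 3:

- Run Percoll first so a shift can't affect recovery, then split equally into untreated, proteinase K, and proteinase K plus 1% Triton.
- Digest with about 25 µg/mL for 20 minutes on ice in isotonic, BSA-free buffer.
- Stop all tubes with 2 mM fresh PMSF, TCA precipitate, and load equal shares.
- Add an intermembrane space marker such as Smac.

If your protein disappears with TOM20 while the internal markers hold without Triton, call it surface exposed. If those drop too, homogenize more gently and lower the protease. Save some mitochondria for carbonate extraction to test membrane anchoring.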